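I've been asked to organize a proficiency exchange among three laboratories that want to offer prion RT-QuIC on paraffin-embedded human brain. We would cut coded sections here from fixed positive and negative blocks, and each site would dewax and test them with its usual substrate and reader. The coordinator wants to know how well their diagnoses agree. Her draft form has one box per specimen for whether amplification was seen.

That box worries me, because it would count a reaction at any dilution. With frozen brain I'd expect inhibition at 10⁻² or 10⁻³. Dewaxed tissue amplifies there, and negatives sometimes do as well. This varies between laboratories, and I can't assume I know why.

My own cutting matters first. If I drag prions from one block into the next, all three sites could agree on a wrong answer. So each block gets a new blade for defacing and another for sampling. I'll reserve tissue for recutting any suspect specimen that way. A random well may stay flat on a rerun, but carry-over could come back even after homogenizing afresh.

Then each site needs dozens of negatives plus strong and weak positives, matched for formic acid exposure, to titrate from 10⁻² to 10⁻⁸. Once reactive negatives have been recut and retested, it should lock the dilution giving the clearest separation. I'll suggest 10⁻⁴ tissue, or 1:1,000 of 10% homogenate, as a first guess, since support for it is narrow. The coded specimens will come from different donors, giving us an independent check.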